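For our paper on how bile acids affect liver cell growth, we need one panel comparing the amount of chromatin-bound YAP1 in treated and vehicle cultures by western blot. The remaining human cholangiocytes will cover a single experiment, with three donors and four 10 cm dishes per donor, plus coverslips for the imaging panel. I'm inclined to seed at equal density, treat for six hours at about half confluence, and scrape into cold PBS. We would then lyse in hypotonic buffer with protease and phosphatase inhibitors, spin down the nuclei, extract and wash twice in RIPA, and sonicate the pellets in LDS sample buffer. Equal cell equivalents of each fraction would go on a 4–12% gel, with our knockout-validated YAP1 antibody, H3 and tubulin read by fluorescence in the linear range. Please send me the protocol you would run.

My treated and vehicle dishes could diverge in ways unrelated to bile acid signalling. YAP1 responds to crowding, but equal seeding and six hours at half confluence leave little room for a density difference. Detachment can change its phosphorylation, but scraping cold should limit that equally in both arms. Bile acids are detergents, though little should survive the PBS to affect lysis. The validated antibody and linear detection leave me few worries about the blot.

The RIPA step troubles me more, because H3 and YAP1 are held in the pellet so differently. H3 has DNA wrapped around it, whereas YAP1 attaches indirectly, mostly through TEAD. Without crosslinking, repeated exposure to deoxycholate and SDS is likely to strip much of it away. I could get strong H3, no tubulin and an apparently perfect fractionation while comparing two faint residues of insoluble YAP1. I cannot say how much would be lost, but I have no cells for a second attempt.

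If I simply chose a milder buffer, how would I know that it had kept YAP1 bound? H3 would stay either way, and stripped YAP1 would look just like free YAP1 in the supernatant. I need to secure the complexes before lysis. Laboratories differ in how much loss they see, so I will check it here.

For each donor and condition, I will crosslink one dish and leave its partner uncrosslinked. After rinsing away medium, I will add 6 mL of fresh 1 mM DSP in PBS for 30 minutes at room temperature, then quench with 180 µL of 1 M Tris pH 8.0 for 15 minutes. Both sets will be rinsed and fractionated as planned without reducing agents. I will sonicate the pellets in LDS with DTT, heat at 70°C for ten minutes, and blot equal cell equivalents of all fractions, likewise reduced.

The panel will compare crosslinked pellets within donors. Since trapping remains possible, I will call this chromatin-associated YAP1 and check its trend against the coverslips.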